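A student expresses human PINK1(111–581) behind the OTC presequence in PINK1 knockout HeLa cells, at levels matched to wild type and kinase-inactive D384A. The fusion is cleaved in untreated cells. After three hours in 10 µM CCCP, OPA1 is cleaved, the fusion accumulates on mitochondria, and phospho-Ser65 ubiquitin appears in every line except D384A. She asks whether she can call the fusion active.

Mitochondrial PINK1 activity is better predicted by delivery through the TOM import complex and an intact helix starting at Ile111 than by protein abundance.

**1. When would accumulation be misleading?**

A direct outer membrane anchor can give abundant PINK1 without detectable ubiquitin or Parkin phosphorylation, even after depolarization, probably because it bypasses TOM. Fragments starting after Ile111 can also express normally yet fail, because they disrupt the predicted helix that packs against the C-terminal extension.

**2. Does either problem apply here?**

Neither applies. The OTC presequence delivers the protein through TOM, basal cleavage supports import, and the fragment retains everything from Ile111 onward. Activation upon depolarization is expected.

**3. What should she report?**

She can call the fusion active after depolarization. She should quantify it as usual, dividing phospho-ubiquitin by a mitochondrial loading control and then by the same ratio for CCCP-treated wild type. Findings on retargeted PINK1 vary between laboratories, so she should check that hers holds in an independent repeat, but the construct needs no redesign.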